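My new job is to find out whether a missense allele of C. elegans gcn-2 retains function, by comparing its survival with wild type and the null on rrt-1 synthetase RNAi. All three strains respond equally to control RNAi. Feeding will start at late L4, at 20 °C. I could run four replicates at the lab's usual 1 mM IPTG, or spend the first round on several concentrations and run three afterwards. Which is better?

The obvious objection is that the strains might differ in RNAi competence, but their equal control responses make that unlikely. What bothers me more is that I am grading a defence by damaging something indispensable, without knowing how much damage it can handle. A defence probably earns its keep only against a moderate deficit. Under an extreme one, intact, weakened and absent versions could all give the same outcome.

Wild type and the null are the two ends of my ruler, and the missense strain has to be read between them. At 1 mM, this RNAi can bring those ends together, with both dead in about two weeks. My allele would resemble wild type even if it did nothing, and I might call it functional. A fourth replicate would only repeat an uninformative comparison.

I will take the second route, because gcn-2 sensitivity shows up under partial knockdown, and I have to find the induction that gives it. I'll try cultures at 0.1, 0.25 and 1 mM, all at one density for three hours. I'll also pour matching plates, as our 1 mM stock plates could undo the weaker induction. I expect 0.25 mM to be close, but will choose by a wild-type lifespan loss of about 15–20% against identically induced empty vector. Once the null dies measurably earlier than wild type, I'll run the missense strain beside them at that dose.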